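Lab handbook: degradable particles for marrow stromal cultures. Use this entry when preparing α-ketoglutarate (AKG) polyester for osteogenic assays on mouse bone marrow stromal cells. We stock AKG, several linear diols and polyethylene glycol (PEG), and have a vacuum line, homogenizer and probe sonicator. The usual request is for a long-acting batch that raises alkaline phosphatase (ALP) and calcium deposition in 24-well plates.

A batch hurriedly made with 1,10-decanediol for slow release could wrongly suggest that AKG blocks osteogenesis. Such particles can lower ALP and heighten macrophage inflammation, probably partly through diol toxicity.

1. Select 1,8-octanediol, because cells ingest the particles and must tolerate the diol liberated. This choice matters most, and PEG only softens decanediol's suppression.
2. Melt equal masses of AKG and octanediol, which gives equal moles. Stir for 36 hours at 120 °C under vacuum. For greater activity, include 6 kDa PEG at the same mass as AKG.
3. Purify plain polymer by precipitation from dichloromethane into methanol, or PEG copolymer from methanol into water.
4. Emulsify 50 mg in 1 mL dichloromethane into 10 mL of 2% polyvinyl alcohol. Probe-sonicate for two minutes, since smaller particles are more potent, and titrate around 20–30 µg per well.
5. Require ALP and mineralization above untreated, diol-only and size-matched PLGA wells, and check macrophages with and without lipopolysaccharide. Supporting evidence is slim, and a tolerated free diol concentration does not guarantee tolerated particles.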